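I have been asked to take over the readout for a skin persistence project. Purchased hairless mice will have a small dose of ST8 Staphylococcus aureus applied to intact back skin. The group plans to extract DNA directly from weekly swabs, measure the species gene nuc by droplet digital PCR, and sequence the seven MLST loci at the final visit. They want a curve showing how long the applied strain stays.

What would I see if the applied strain vanished on the first day? If the mice came with S. aureus, I could still see a steady nuc signal. Residents can be ST8 too, so the final sequencing could match, and I would draw a persistence curve for the wrong strain. I know of only incidental evidence from one facility, so I have to find out whether our mice are affected.

Above all, I need a target that distinguishes our stock from residents. I will culture nose, feces and skin from each delivery before dosing, bank the isolates, and set carrier cages aside. I will compare the isolates with the stock by spa sequencing and use their genomes to choose a strain-specific PCR target. It must amplify the stock and none of the residents.

Because screening can miss carriers, I also want sham-treated mice from each delivery in separate cages. A nuc signal there would warn me of missed carriage or contamination. I will build the curve from the validated target and label nuc as total S. aureus.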